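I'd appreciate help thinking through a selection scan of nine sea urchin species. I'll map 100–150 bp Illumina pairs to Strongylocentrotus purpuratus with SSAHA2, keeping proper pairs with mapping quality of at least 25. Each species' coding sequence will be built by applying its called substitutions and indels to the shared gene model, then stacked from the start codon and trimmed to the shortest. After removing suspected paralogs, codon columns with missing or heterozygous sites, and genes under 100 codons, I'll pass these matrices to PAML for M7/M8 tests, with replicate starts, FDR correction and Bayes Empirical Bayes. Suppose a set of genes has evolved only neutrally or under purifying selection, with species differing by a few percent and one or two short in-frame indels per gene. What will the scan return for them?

The scan will falsely call positive selection in many of these genes, often with very small P values and runs of confidently selected sites. The cause is that the coding sequences are never aligned after the indels are applied.

A few ambiguous codons beside a gap would be a limited problem, but stacking from the start codon affects much more. If one species lacks codon 100, its codon 101 sits under everyone else's codon 100, and the offset continues to the end of the gene unless another indel cancels it. In a 400-codon gene, that puts about 300 columns out of register. Sequences that really differ by a few percent will differ at roughly 90% or more of the amino acids in that stretch. With one or two indels per gene, most genes will be affected, except where the indels lie near the end or are shared by all nine species.

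PAML treats each column as homologous, so it must explain these mismatches as bursts of mostly nonsynonymous substitutions on short branches. M7 limits dN/dS to at most one, whereas M8 can assign those columns to an extra class above one and will often fit far better.

Your safeguards will not catch this. The reads can map perfectly well, in-frame indels create no frameshift or telltale premature stops, and trimming only equalises lengths. There are no gap characters for the column filter to remove. Replicate starts will converge on the same misleading fit, FDR correction cannot repair invalid P values, and Bayes Empirical Bayes will highlight the shifted columns.

Before running PAML, either keep every sequence in reference coordinates, writing deletions as gaps and omitting insertions, or use a codon-aware aligner such as PRANK or MACSE. Then drop gapped columns, apply your other filters and inspect the remaining hits for clustered differences.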